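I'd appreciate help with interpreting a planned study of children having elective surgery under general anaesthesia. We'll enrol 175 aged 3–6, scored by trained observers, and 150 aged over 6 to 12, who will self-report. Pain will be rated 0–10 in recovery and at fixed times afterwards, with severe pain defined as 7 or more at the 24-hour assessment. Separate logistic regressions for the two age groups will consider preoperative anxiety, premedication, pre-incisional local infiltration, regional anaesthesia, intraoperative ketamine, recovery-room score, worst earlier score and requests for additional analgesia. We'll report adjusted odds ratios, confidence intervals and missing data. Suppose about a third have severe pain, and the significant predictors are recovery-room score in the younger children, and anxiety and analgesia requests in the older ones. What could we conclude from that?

Pain scores, analgesia requests and treatments overlap, which could destabilise their coefficients. However, this mainly widens confidence intervals, making real predictors easier to miss, and your reported intervals will show that imprecision. It gives little reason to dismiss the associations you detect. With roughly 58 and 50 events for eight predictors, their sizes will be approximate, and non-significant factors may still matter. Separate models with different pain raters also cannot establish that predictors differ by age.

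You could conclude that severe pain at 24 hours is common, and that recovery-room score in younger children, and anxiety and analgesia requests in older children, are adjusted risk markers that could guide closer follow-up.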